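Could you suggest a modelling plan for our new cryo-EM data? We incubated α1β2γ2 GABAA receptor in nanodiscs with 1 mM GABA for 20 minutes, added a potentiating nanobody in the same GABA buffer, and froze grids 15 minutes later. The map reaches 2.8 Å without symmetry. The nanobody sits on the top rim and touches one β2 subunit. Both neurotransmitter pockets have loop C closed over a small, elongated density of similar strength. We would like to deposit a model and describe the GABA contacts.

Build GABA into both pockets, fitting each molecule to its own density. Your preparation and your map both support the ordinary, doubly occupied model.

Occupancy would be in doubt if the potentiator had reached the receptor before the agonist. By favoring the agonist-bound shape, it might then shut the empty pocket of a subunit it touches, even from a distance, and keep later agonist out. Your receptors spent 20 minutes in GABA before meeting the nanobody, and the concentration never dropped. The pockets had already filled, so the β2 contact calls for no additional sample.

Continue with routine model building.

1. Refine the protein and both ligands in real space with suitable geometry restraints.
2. Check each pose against the half maps, and compare the ligand B factors with those of neighboring side chains.
3. List the hydrogen bonds, salt bridges and aromatic contacts at each site.
4. Display both pockets at one contour level in your figure.

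Then deposit the model, giving the mixing order and incubation times in your methods.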